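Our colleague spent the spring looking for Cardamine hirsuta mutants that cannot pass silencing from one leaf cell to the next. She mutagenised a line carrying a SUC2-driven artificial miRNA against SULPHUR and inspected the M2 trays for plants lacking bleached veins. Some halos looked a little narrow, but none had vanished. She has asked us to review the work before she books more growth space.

Most people would sow more seed. However, phloem delivery through primary plasmodesmata can sustain halos even when secondary plasmodesmata are defective, so she could keep missing mutants.

She should rebuild the reporter with ATML1, first checking that this Arabidopsis promoter stays epidermal in Cardamine. The RNA must then traverse secondary plasmodesmata to bleach the mesophyll. She should select partly regreened blades, preferably with the target still silenced in the epidermis. Plants with less miRNA deserve a mesophyll/epidermis miRNA measurement before rejection, because a ratio lower than the parent's points to a transport defect.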